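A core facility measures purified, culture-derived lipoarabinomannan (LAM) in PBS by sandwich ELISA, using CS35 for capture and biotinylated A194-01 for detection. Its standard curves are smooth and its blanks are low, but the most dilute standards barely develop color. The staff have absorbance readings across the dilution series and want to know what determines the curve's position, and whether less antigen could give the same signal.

Signal requires both antibodies to bind arabinan termini on the antigen. At concentration C, with n termini per molecule and a fraction f blocked, available sites equal nC(1 − f). Roughly a third or more of native termini carry succinate within the epitope, probably blocking it. Extra antibody cannot open those sites, but mild base removes esters while sparing glycosidic bonds. It also strips the anchor's fatty acids, which antibody capture does not need.

Therefore, deacylate first. Mix one portion with an equal volume of 0.5 N NaOH, try two hours at 37 °C, neutralize with equimolar acid, and desalt. Give a control portion premixed acid and base, process it identically, and match recovered carbohydrate. Titrate both twofold from 12.5 ng/mL, taking the treated series four steps further. Calculate gain = native EC50 / treated EC50.

Expect saturation with roughly eight to ten times less LAM. Site counting alone predicts under twofold, so this explanation is incomplete; multivalent binding and aggregate dispersal may contribute. The benefit remains unproven with other antibodies or in clinical specimens.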